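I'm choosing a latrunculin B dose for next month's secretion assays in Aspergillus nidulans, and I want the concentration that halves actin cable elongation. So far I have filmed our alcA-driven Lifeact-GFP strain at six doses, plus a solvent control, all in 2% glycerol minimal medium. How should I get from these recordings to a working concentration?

Normally you would fit rates relative to the control, but yours is probably already slowed about sixfold. Glycerol, although fine for GFP-tropomyosin, permits enough Lifeact expression to stabilize cables, which could distort the dose response.

Repeat the series, growing and filming in minimal medium with 2% threonine and 0.01% glucose. Inducer plus trace repressor gives less Lifeact, leaving trackable, nearly normal cables. The recipe is not extensively tested, so confirm that controls reach roughly 0.4–0.6 µm/s, raising glucose slightly if they lag. Then fit the curve and read off your dose.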